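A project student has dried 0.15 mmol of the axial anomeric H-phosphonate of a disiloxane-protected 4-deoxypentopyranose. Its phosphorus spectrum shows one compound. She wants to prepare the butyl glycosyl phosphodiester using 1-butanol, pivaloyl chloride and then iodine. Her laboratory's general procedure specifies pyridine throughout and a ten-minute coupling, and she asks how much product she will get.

**1. What could consume her sugar?**

Pyridine can attack the reactive anomeric carbon and expel the activated phosphorus group, producing substantial N-glycosyl pyridinium salt.

**2. What should she change?**

She should both couple and oxidise in 2,6-lutidine, because displacement could occur at either stage. Its flanking methyl groups obstruct attack at carbon.

**3. What time and yield should she anticipate?**

Coupling needs about a day and should end when ³¹P NMR shows completion. Roughly 40%, or 0.06 mmol, is reasonable, although the precedent covers only one sugar and her own yield may differ.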